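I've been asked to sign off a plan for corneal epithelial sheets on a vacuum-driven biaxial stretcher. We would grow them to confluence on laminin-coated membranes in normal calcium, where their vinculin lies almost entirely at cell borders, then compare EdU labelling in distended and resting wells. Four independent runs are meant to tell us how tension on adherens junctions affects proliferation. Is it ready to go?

I notice that we intend to credit one structure with the outcome, although the force arrives through another that can also sense it. Whenever the delivery route has a response of its own, the measurement is a mixture, and opposing contributions can erase each other.

Our route is the attachment to laminin. In squamous carcinoma monolayers, stretch can activate focal adhesion kinase (FAK) despite a near absence of visible focal adhesions, and its push toward growth probably conceals inhibition from the junctions. Our vinculin pattern is therefore no reassurance. If corneal cells behave similarly, we would underestimate any junctional brake, or report that none exists.

That is only a suspicion. The cells and strain geometry differ, findings vary between labs, and loaded junctions encourage division in some epithelia. I need to establish the direction here.

So I'll send the plan back with a pilot attached: stain for FAK phospho-Tyr925 at the basal plane, with and without stretch. If the signal rises, we need to make the stretched versus resting comparison with FAK blocked. We'll titrate PF-573228, starting at 10 µM, to the lowest dose that prevents the rise while leaving the cells attached and cycling. It goes into both sets of wells two hours beforehand and stays throughout, with a vehicle pair alongside. To assign any effect to junctions, we'll compare control and α-catenin knockdowns at that same dose.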